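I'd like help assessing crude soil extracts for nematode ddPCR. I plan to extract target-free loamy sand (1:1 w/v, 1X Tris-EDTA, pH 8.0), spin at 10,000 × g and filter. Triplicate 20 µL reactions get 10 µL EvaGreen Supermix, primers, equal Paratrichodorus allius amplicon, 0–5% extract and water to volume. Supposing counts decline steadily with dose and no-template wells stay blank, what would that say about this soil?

Every spiked reaction receives the same amount of amplicon, and the soil contributes no target, so the measured concentration should stay constant unless the extract interferes. A steady decline beyond the scatter of your triplicates means that fewer of those copies are producing positive droplets. Blank no-template wells argue against contamination or primer artefacts contributing to the counts.

Because water makes up the volume, Tris-EDTA rises along with the extract, and EDTA binds the magnesium that the polymerase needs. However, 1X TE contains 1 mM EDTA, and your highest dose is 1 µL in 20 µL, giving at most 0.05 mM. PCR mixes typically contain a few millimolar magnesium, and EDTA binds it one to one, so you would lose roughly 1–3%. That is too little to turn positive droplets negative in an endpoint assay. The extra 0.5 mM Tris is likewise negligible in a buffered supermix.

The decline would therefore show that this soil releases PCR inhibitors that remain after centrifugation and filtration. Humic and fulvic substances are likely candidates, though the experiment does not identify them. Crude extracts of this soil would undercount P. allius, so keep the extract at a dose where counts match the 0% control, or clean it up before quantifying.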